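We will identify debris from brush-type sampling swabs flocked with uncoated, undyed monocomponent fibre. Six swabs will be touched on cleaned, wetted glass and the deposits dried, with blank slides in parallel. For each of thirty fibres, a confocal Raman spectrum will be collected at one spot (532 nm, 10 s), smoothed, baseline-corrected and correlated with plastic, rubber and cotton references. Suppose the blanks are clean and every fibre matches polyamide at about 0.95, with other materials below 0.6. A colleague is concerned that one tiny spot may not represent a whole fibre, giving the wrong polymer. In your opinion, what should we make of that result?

The debris should be reported as polyamide (nylon) fibre shed by the swabs.

Your colleague's concern would matter if composition varied across or along a fibre, as it can with a core and sheath, a coating or a dye whose signal swamps the polymer. These fibres are uncoated, undyed and monocomponent, so the same polymer runs throughout. Local differences in crystallinity or orientation can alter relative band heights, but they will not make another polymer look like polyamide. A spot could occasionally land on adhesive or dirt, but that would give an odd result here and there, whereas you have thirty separately sampled fibres that all agree.

The match is also decisive, at about 0.95 against less than 0.6 for every alternative, and the clean blanks point to the swabs as the source rather than the glass or room air. One spot per fibre is sufficient for this identification, and mapping whole fibres would not be expected to change it.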